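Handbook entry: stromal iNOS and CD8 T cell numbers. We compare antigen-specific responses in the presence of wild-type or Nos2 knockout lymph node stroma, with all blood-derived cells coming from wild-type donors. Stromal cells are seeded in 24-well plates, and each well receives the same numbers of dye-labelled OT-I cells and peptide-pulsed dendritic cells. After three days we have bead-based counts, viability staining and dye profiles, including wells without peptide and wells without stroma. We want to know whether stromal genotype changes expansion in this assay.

Specific counts can mislead in irradiated iNOS-deficient hosts, whose inflamed nodes may fail to trap circulating lymphocytes, making poor recruitment look like poor proliferation. Here a fixed number of T cells is pipetted into a closed well. Nothing is recruited and nothing leaves, so compare the counts directly.

1. Gate on live, single, CD8-positive OT-I cells, using the same gates for both genotypes. This keeps stroma, dendritic cells and debris out of the count.
2. Calculate cells per well as OT-I events divided by bead events, multiplied by the number of beads added to the whole sample. The beads correct for differences in the volume acquired.
3. Inspect the control wells. Cells without peptide should remain largely undivided, and stimulated cells without stroma should divide well. These show that the response depends on antigen and that the T cells were competent.
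4. Divide recovered live OT-I cells by the number seeded. Because input was equal, this gives net expansion on the same scale for both genotypes.
5. Read the dye profiles and viability alongside the counts. Net expansion combines division and death, and these measurements help to tell them apart.
6. Average replicate wells within each independent stromal preparation. The preparation is the experimental unit, and treating wells as independent would overstate precision.
7. Compare log expansion between genotypes, with experiment day as a block, and report the knockout-to-wild-type ratio with its confidence interval. Blocking accounts for variation between batches of T cells and dendritic cells.
8. State the result for these culture conditions. A ratio clearly above one, with greater dye dilution, supports suppression of proliferation by stromal iNOS. Give the ratio of stromal cells to T cells too, since coculture can make suppression look stronger than it is in an animal.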